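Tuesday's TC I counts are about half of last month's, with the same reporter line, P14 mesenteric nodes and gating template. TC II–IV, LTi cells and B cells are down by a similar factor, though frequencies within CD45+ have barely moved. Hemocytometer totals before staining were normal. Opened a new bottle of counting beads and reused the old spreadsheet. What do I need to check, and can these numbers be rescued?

The likeliest cause is the old bead concentration still sitting in your spreadsheet, and if so the numbers are fully recoverable. A uniform drop with normal frequencies and starting totals points to a scaling error.

Compare the new bottle's concentration and units with the spreadsheet, and confirm the volume added. If they differ, multiply Tuesday's counts by the beads actually added divided by the beads assumed. That ratio should be near two to explain everything, which is large for lot variation, so check that it's the same product.

If the values match, inspect the bead gate and plot beads against time. Debris in the gate inflates bead events, and regating fixes that. Drawing from the bottom of a poorly mixed bottle also adds excess beads, while losing cells during washes gives the same pattern. Running one sample with well-vortexed old and new beads, or counting the beads on a hemocytometer, will test the bottle itself.

Mixing errors and washing losses can't be corrected from the beads, but you can multiply each population's fraction of live cells by its viable hemocytometer total. Recalculate last month's data the same way so that they're comparable, and add a bead lot and concentration field to the spreadsheet for each run.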